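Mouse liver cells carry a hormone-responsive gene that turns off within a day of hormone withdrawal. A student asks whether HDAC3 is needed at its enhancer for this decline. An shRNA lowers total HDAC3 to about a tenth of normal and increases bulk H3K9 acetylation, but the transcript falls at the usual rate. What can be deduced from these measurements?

Concluding that HDAC3 is unnecessary would wrongly equate a tenth of the protein with a tenth of the enhancer occupancy.

In a simple binding model, occupancy is C/(C + K), where C is free protein and K is the dissociation constant. If C starts at 100K, tenfold depletion moves occupancy only from about 99% to 91%. Weaker sites empty more readily, so bulk acetylation can still rise. Binding also slows as C falls, so an early sample can miss later arrival. These numbers are illustrative, and the real occupancy must be measured.

ChIP percent input contains specific signal plus background, which IgG estimates. Residual occupancy at each time is therefore:

R = (knockdown signal − knockdown IgG)/(control signal − control IgG).

Use a matched non-targeting shRNA and the same antibody, include a distant locus, and calculate R only where control binding clearly exceeds background. Sample before hormone, at withdrawal, and throughout shutoff. Because binding does not establish activity, also measure enhancer H3K9ac divided by total H3.

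Normal shutoff implies dispensability only if R stays near zero and acetylation remains elevated. Otherwise the question stays open until a knockout or degron passes these checks.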